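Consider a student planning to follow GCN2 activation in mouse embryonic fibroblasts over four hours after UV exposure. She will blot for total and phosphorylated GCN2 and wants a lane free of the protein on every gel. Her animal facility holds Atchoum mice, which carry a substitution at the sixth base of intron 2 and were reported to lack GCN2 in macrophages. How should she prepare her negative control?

Atchoum fibroblasts show a total GCN2 band with or without UV, probably because the damaged splice donor still permits some protein production. Although many splice mutants are effectively null, a macrophage blank cannot establish that for other cells. An untested allele needs a total-protein blot of the cells in question, treated and untreated, beside wild-type dilutions and a validated null. For Atchoum the answer is already known. The student should prepare her control from fibroblasts with the exon 12 deletion, Eif2ak4^(tm1.2Dron), which show neither total nor phosphorylated GCN2.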